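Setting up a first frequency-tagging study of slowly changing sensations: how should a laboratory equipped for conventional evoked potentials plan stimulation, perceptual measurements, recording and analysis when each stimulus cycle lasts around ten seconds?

Keep your amplifier, but record continuous blocks, DC-coupled or high-passed at 0.01 Hz, because usual ERP filters attenuate 0.1 Hz. Use Ag/AgCl electrodes, a cool room, EOG and a respiration belt, since sweat, eye movements and breathing can mimic responses.

Start with eight two-minute blocks of sinusoidal stimulation per condition, marking every cycle and verifying the physical output. Collect continuous slider ratings in separate blocks with identical stimuli, because rating can add EEG peaks, particularly at harmonics. End-of-block ratings suffice if only overall intensity matters.

Remove brief repeating evoked responses identically across conditions, as they can mimic an oscillation. Discard the first cycle, retain whole cycles, average blocks and Fourier transform. Subtract neighbouring-bin amplitudes (two or three per side) and measure the fundamental, adding harmonics only from no-rating blocks where they persist. If the fundamental is unreliable, as it may be for sound, report that without substituting harmonics.

Pilot a few people, including blocks with the stimulator running but unfelt. If drift dominates, add blocks or shorten the cycle.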